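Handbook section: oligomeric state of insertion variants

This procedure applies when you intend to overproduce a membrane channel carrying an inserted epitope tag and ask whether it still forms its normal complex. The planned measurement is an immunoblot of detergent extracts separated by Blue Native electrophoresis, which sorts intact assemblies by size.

1. Probe duplicate blots for the protein and the tag. With overproduced, c-Myc-tagged bacterial P66, antiserum misses one mutant's full-size complex that anti-tag detects, and anti-tag misses another variant. Other channels might likewise look falsely unassembled.
2. Include equally expressed, untagged wild type to locate the complex, and cells lacking the protein to expose nonspecific bands.
3. Assay function separately, because bands cannot demonstrate activity.
4. Count either probe's specific full-size band as some assembly. Conclude that assembly or stability is impaired when both show only smaller forms beside fully assembled wild type.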